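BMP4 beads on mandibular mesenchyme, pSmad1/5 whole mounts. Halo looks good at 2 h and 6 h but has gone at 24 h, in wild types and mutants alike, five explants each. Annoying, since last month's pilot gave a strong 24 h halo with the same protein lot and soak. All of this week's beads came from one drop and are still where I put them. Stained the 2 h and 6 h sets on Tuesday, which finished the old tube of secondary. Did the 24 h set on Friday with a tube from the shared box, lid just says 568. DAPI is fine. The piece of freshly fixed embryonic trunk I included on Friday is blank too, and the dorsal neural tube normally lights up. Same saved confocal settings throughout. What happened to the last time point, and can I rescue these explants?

Friday's stain almost certainly failed, and the likeliest reason is that the "568" secondary is against the wrong species, or has gone off. Your blank trunk control means the missing halos tell you nothing about signalling at 24 h. The explants are probably rescuable because the primary should still be bound.

- Unmount them if necessary, wash three times for 30 minutes in PBS with 0.1% Triton, and reblock for an hour.
- Add a trusted secondary against your primary's host (usually rabbit for pSmad1/5) at about 1:500, overnight at 4°C. A highly cross-adsorbed donkey 647 keeps the result separate from the mystery antibody, while your original 568 product is better for matching Tuesday's images.
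- Wash for several hours, handling them gently to keep the beads in place.

Try this on the trunk first, keeping the explants in PBS at 4°C in the dark. If the dorsal neural tube lights up, you have confirmed both the cause and the rescue. If it stays blank, repeat with fresh primary and buffers alongside a newly fixed trunk. If only the new trunk stains, suspect Friday's fixation or processing and repeat the 24 h cultures.

Restained explants should be fine for scoring halos and comparing genotypes at 24 h, but comparing intensity across time points needs a set stained together.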